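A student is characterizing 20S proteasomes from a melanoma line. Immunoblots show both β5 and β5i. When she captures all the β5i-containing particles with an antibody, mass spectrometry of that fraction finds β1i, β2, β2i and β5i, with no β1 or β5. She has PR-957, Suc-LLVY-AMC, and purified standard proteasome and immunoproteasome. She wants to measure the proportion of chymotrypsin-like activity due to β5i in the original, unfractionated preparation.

Question 1. The usual approach takes the lowest dose that blocks immunoproteasome and spares standard proteasome, but it can underestimate β5i. When does this happen?

Answer: It happens when β1–β2–β5i particles are present. These single intermediates need more PR-957, so some of their activity survives and is attributed to β5. The dose should then be set on them. Evidence for this difference is thin, and titrating purified subtypes is the way to check it.

Question 2. Does that concern apply to her preparation?

Answer: It does not, because her β5i-containing particles have no β1. Her β5i sits in immunoproteasomes or double intermediates (β1i–β2–β5i), which are similarly sensitive. The ordinary calibration is sound.

Question 3. How should she obtain her estimate?

Answer: She titrates both references from 10 nM to 10 µM and selects the lowest dose that fully blocks immunoproteasome while sparing standard proteasome. She treats her sample at the same enzyme concentration and pre-incubation, finds I = 1 − treated rate/vehicle rate, and calculates f = (I_sample − I_standard)/(I_immunoproteasome − I_standard). The remaining activity belongs to β5.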